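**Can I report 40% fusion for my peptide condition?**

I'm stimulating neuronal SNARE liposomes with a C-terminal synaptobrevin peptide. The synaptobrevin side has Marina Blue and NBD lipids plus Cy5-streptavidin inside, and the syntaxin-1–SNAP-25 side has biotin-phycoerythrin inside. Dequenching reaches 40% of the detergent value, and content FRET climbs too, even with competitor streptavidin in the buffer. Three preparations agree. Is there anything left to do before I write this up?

**Best answer**

Dequenching arises whenever lipid dyes move apart, whether or not membranes fuse, and content FRET depends on the probe ratio inside each product. Your t-SNAREs might extract anionic dyes, or a few synaptobrevin liposomes might fuse repeatedly. Neither explanation is established, but with this peptide both signals can shrink considerably when the labeling is reversed. Your competitor and repeats would never show that.

So make syntaxin-1–SNAP-25 liposomes with the lipid dyes and Cy5-streptavidin, and synaptobrevin liposomes with biotin-phycoerythrin. Check them against fresh batches of your usual pair for size, lipid concentration, protein content and spectra before and after detergent. Then run both pairs together, with and without peptide, over several preparations.

Show both results. If the gap exceeds your preparation scatter, don't call either one, or the mean, the amount of fusion. The smaller one isn't automatically right.

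Even if they agree, 40% dequenching isn't 40% fusion. Measure FRET efficiency E at several dye densities. From density x, one round of equal-sized fusion predicts a normalized signal of [E(x) − E(x/2)]/E(x).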